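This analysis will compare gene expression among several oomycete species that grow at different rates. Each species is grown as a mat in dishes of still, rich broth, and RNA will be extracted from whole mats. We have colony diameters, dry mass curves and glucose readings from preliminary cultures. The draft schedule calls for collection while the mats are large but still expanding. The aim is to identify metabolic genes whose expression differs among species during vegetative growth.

A gene list from the draft schedule could present responses to nitrogen depletion as fixed species differences, and it could conceal real ones. Half the free amino acids can be gone when a mat covers a fifth of the surface. Dry mass keeps rising after they run out, and leftover glucose does not show that nitrogen remains. Because species respond differently, even equal depletion will not cancel. We will therefore stage every culture by the amino acids left in its broth.

1. We will use one broth batch at one depth and save an uninoculated reference.
2. A pilot for each species will sample broth from about 10% to 80% coverage, where coverage = (colony diameter / dish diameter)².
3. We will filter out hyphae, precipitate protein, and measure free amino acids and ammonium on an amino acid analyzer. The fraction remaining is the spent concentration divided by the reference concentration.
4. Starting from 20% coverage, we will select a size for each species that leaves about half or more of the amino acids. Small mats will be pooled if RNA is scarce.
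5. Broth from every experimental dish will be frozen at harvest and assayed, since inoculum vigor shifts the timing.
6. Only cultures with 40–70% remaining will be sequenced. This window is reasonable but untested, and we are fixing it in advance.
7. We will confirm that residual concentrations are similar among species and report them. High nitrate reductase expression will serve as an extra warning in Phytophthora, but not in Pythium.

The onset of starvation responses is uncertain, so we will check key genes in an earlier harvest. We will also record sporulation, which changes with age. Any change of species, medium or depth will require a new pilot.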